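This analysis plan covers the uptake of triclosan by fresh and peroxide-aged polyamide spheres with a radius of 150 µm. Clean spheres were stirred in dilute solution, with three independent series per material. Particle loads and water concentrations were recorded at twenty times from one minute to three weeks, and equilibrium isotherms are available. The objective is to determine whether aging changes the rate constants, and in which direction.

The analysis will allow for rapid early uptake while diffusion layers become established in the polymer. The conventional equation, q = qe[1 − exp(−kt)], folds this transient into k and can overestimate it up to about tenfold despite small fitting errors. The bias depends on the material, so it can reverse the apparent effect of aging.

1. We will confirm that the load q reaches a plateau qe, that exposure lies in the linear isotherm range, and that depletion is below 10%. Without a plateau, k and qe may be unidentifiable. Saturation or greater depletion will require modified equations.

2. We will fit q = qe − (qe − q0)exp(−kt) with q0 unconstrained. The point (0,0) will be excluded, because q0 represents fast initial uptake and the origin would drag it down.

3. We will then fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by numerical integration from q(0) = 0, where r0 is the initial rate and τ the relaxation time. All four parameters will be kept positive. Step 2 will supply starting values, with several trial values of τ and r0 ≈ q0/τ.

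4. We will compare errors, early residuals and stability across starts. The transient model will be adopted if it reproducibly removes systematic misfit. The free-intercept fit will be used if the transient ended before sampling, and the conventional fit if q0 is negligible and the constants agree. If the models are indistinguishable, we will report the range.

5. We will calculate K = qe/Cw and ku = K·k, with load and water concentration Cw both per unit mass. Materials will be compared separately on k, K, ku and τ, since stronger partitioning can raise ku while k falls.

6. Assuming internal diffusion is limiting, we will calculate the layer thickness δ = akτ/3 for radius a, and the diffusion coefficient D = δ²/τ.

The model has had little independent validation, and a better fit does not prove its mechanism. We will therefore check that δ is well below a and compare D with independent measurements where available.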